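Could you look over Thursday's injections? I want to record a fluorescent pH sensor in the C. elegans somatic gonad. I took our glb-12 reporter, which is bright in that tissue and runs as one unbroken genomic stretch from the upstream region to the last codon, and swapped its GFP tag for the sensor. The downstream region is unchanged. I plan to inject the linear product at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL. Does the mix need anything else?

Your mix is fine as written. The glb-12 flanks fail in the somatic gonad when the native introns have been removed, even if synthetic ones are supplied. That is when you would co-inject the missing introns as short PCR fragments at 2–6 ng/µL each. You changed only the tag on an unbroken genomic gene, so every native intron is still there and fragments are unnecessary. Inject on Thursday, establish several lines, and record pH from animals with clear somatic gonad fluorescence, as you would with any mosaic array.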